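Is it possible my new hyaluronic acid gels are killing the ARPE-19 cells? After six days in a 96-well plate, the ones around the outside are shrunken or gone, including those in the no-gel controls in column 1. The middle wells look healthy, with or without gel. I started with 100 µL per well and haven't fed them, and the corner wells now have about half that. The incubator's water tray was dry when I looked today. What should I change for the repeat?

Your gels are very unlikely to be the cause. The pattern points to evaporation, since the outer no-gel controls failed while the central gel wells stayed healthy. Losing half the volume roughly doubles the osmolality, which is enough to shrink and kill ARPE-19 cells, and six days without feeding over a dry tray would account for that loss.

Clean the tray, refill it with sterile distilled water and let the humidity recover overnight, then check it twice a week. For the repeat, fill the 36 perimeter wells with 200 µL of sterile PBS and use only the inner 60 for cells. Give those 150 to 200 µL of medium, as the gel height allows, and change it every two or three days. Equilibrate the gels in medium before seeding so that they don't take up part of that volume as they swell.

Scatter the no-gel controls among the gel wells so that position can't be mistaken for a material effect. Keep the plate away from the door and any direct airflow. If you need all 96 wells, use a plate with a fillable moat or a gas-permeable seal designed to limit evaporation.

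An easy check is to weigh the plate after each feed and again before the next, as each milligram lost is about a microlitre of water. That gives you the plate average, so also measure the volume in a spare inner well, aiming for less than about 5% loss between feeds. If it is still drying with a full tray, inspect the door gasket and put the plate in a loosely lidded box with a dish of sterile water.

The healthy middle wells are encouraging, but I wouldn't use numbers from this plate, because their medium probably became somewhat concentrated too. Let anyone sharing the incubator know about the tray, as their plates may also be affected.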